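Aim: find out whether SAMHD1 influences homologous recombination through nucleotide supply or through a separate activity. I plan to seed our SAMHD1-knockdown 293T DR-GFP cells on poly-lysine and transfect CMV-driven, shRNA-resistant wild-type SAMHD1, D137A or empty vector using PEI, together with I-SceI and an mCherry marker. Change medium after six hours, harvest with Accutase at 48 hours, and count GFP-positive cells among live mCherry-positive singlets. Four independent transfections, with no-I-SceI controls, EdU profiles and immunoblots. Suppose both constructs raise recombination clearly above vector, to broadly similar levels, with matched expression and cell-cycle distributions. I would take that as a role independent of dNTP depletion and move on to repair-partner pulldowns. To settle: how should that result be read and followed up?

Everything here rests on D137A restoring recombination without restoring dNTP hydrolysis. We can first clear the simpler explanations for extra GFP. Gating on mCherry limits differences in delivery, the no-I-SceI samples reveal background, and matched EdU profiles argue against more cells being in a recombination-competent phase. Off-target shRNA effects are shared with the vector control, so they would not readily explain rescue.

Now we should look at the mutant. D137A disrupts the guanine-nucleotide allosteric site needed to assemble the active tetramer, while leaving the catalytic residues intact. We expect it to be severely impaired, which favours the proposed reading. However, CMV-driven plasmids in 293T cells can produce far more protein than the endogenous gene, and a knockdown leaves some wild-type subunits with which the mutant might assemble. A little activity per molecule could then add up to meaningful depletion, though laboratories report mixed results on whether D137A lowers dNTPs in cells.

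Would similar rescue at matched expression exclude that? It would not if recombination plateaus once there is enough activity. Wild type could greatly exceed that threshold while D137A just reaches it, and the blots, EdU profiles and GFP counts would all look as hoped. Given the severity of the mutation, this seems the less likely explanation, but nothing planned measures nucleotides. Pulldowns would not settle it either, since SAMHD1 could bind repair proteins under either mechanism.

We should read the result as probably reflecting a role independent of bulk dNTP depletion, with moderate confidence, and add one check before the pulldowns: measure dNTPs in sorted mCherry-positive cells from all three groups while repair is under way. If D137A rescues while its pools remain at vector levels, we can proceed with good confidence. If it lowers pools towards wild-type levels, the mutant has not separated the two functions in these cells, and nucleotide supply remains a possible explanation.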